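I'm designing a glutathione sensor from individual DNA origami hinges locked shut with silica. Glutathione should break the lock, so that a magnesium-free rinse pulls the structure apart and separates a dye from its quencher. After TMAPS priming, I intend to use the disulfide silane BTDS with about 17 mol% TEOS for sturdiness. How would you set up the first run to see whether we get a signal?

That much TEOS leaves coatings on origami crystals insoluble in glutathione; it may deposit ahead of BTDS. Keep TMAPS, but give your hinges only BTDS, at 125-fold molar excess over nucleobases, for four days.

Experience with mixtures varies by lab, so coat a second batch with yours, matching dose and time. Incubate both for three hours with and without fresh 10 mM glutathione, wash, and allow three hours without magnesium. Run a gel against bare hinges. Build the sensor without TEOS unless the blended lock also holds until glutathione releases it.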